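Read hastily, a magnetic resonance scan makes a germ-free mouse fatter than it is. The instrument assigns some contents of the animal's oversized caecum, a gut pouch, to fat. What I take from this is that a detector with broad tastes exaggerates whichever component we name its output after.

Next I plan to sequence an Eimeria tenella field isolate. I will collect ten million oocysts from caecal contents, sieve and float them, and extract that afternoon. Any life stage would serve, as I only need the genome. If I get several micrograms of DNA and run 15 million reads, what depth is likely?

Those micrograms would be my fat reading, with leftover chicken and bacterial DNA probably doing the inflating. Ten million unsporulated oocysts hold only about 1.2 µg. I could feel well supplied and still waste the run, because fresh material can give just a few tenths of 1×.

Nothing about mice predicts the fix, which is to wait, probably so that foreign DNA decays. Though thinly documented, five weeks gives about 9×, mostly gained long after sporulation, and organellar reads stay minor. I will shake the cleaned oocysts in 2% potassium dichromate at 21°C, confirm sporulation on day three, and leave them until week five before washing and bead-beating.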